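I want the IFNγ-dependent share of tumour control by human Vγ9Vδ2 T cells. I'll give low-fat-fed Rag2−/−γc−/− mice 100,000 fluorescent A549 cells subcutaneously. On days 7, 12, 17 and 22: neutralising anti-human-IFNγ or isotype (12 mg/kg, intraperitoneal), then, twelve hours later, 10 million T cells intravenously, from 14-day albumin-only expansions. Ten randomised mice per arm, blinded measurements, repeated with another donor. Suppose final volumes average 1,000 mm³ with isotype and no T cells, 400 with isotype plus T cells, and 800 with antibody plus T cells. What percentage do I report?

Your T cells reduce final volume by 600 mm³, and the antibody gives back 400 mm³ of that. The subtraction assumes that antibody without T cells would also give about 1,000 mm³, so the first thing to consider is whether that missing arm could differ.

There is little reason to think so. A549 cells are not a meaningful source of IFNγ, these mice lack T, B and NK cells, and any residual mouse IFNγ acts poorly on human receptors. Without transferred cells, the antibody has essentially no target. General effects of the immunoglobulin, including Fc receptor engagement on mouse myeloid cells or CD16 on your T cells, are covered by the matched isotype. The antibody alone would have to raise the baseline to 1,100 mm³ just to bring the share down to 50%, and there is no evident route to that. Diet, fluorescent label and the albumin used during expansion are shared across the relevant arms.

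The other concern is incomplete neutralisation, which would understate the share. Your dose is roughly 250 µg per mouse, a large molar excess over the likely IFNγ output. Twelve hours allows it to reach the circulation and begin entering the tumour, and dosing every five days should maintain cover. Some cytokine may escape at tight cell contacts, but a large shortfall is unlikely with a good neutralising antibody.

Report about 67%, calculated as (800 − 400)/(1,000 − 400). Put another way, tumour inhibition falls from 60% to 20% when IFNγ is neutralised. Describe it as the share of the T-cell-mediated reduction in final tumour volume that depends on IFNγ in this model, and give the estimate and interval for each donor. That share includes both direct effects on the tumour and any help IFNγ gives to T-cell recruitment or killing.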